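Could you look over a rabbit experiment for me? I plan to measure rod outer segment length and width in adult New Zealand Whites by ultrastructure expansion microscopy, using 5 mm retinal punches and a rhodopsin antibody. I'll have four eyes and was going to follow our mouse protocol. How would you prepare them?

I would test the fixation first. In adult dogs, the mouse's 15 minutes in 4% paraformaldehyde gives badly damaged, unevenly swollen outer segments after expansion. Fixing the eyecup for 3 hours in 4%, then 24 hours in 2%, before punching and peeling preserves them better. Whether rabbits behave likewise is unsettled.

Take punches from one eye after 15 minutes and process them immediately. Give the remaining eyecup the full schedule before dissecting it, expand identically, and judge shape blind. Keep brief fixation if it leaves outer segments intact. If only long fixation does, use that.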